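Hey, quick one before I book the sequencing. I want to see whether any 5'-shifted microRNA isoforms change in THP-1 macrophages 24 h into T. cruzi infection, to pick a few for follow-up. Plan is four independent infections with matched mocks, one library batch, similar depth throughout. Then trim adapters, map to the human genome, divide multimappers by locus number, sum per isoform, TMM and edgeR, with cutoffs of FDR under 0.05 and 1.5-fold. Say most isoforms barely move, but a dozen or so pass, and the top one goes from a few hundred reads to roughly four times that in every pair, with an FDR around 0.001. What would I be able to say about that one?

You could say that this isoform is reproducibly about four times more abundant, relative to the small RNA pool, in infected THP-1 macrophages than in mocks at 24 h. That's a log2 fold change of about 2 at an FDR of about 0.001, and it would be a good first pick for follow-up.

I did wonder whether another package or normalization would give you a different answer, but for this one it shouldn't. A few hundred reads is well clear of counting noise, which is roughly 5 to 7% at that level, and the rise appears in all four independent pairs. With similar depths, one library batch and most isoforms staying put, TMM has the stable background it needs. Other sensible scaling methods might nudge the estimate, but they'd have to disagree by more than 2.5-fold, in step with infection, to drag it below your cutoff. Switching to DESeq2 could swap a few borderline names at the bottom of your dozen while leaving the top hit standing.

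Put the pairing in your edgeR design, and when you write it up, show the canonical form of the same microRNA alongside. You'll already have those counts, and they'll tell you whether the whole microRNA went up or the shifted form gained share. Go ahead and book the sequencing.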